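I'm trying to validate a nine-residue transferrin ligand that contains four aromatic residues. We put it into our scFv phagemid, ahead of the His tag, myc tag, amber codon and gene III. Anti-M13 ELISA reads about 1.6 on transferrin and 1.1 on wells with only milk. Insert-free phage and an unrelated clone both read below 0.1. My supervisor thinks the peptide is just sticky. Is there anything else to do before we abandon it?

Most people would first try another blocker or add decoy proteins, but those experiments still test the same fusion. An aromatic peptide and a long tagged linker can together cause background that disappears when the linker is shortened. Your clean controls cannot exclude this, because neither carries that combination.

Keep the peptide unchanged and use inverse PCR to remove the tags and amber codon, leaving signal peptide, your peptide, three alanines and p3. Anti-M13 detection needs no tag. Do not substitute a flexible linker.

Titrate the old and new constructs at matched virion concentrations on transferrin and milk-only wells, including insert-free phage for each vector. If milk binding falls and transferrin binding persists, keep the peptide in the short vector and confirm selectivity with synthetic material on your final support. If background remains, investigate binding to plastic or milk components. Lengthen the spacer only if transferrin binding is lost.

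The evidence for this effect is narrow and its mechanism is unresolved, so let your own paired titration decide.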